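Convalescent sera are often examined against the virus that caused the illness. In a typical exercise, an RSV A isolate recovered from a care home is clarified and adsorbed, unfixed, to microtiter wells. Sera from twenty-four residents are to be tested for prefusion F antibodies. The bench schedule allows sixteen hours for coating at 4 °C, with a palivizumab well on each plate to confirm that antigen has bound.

This schedule should be replaced by a one- to two-hour coat in PBS at 20 °C, followed at once by blocking and testing. Refrigeration destabilizes many clinical isolates, and in susceptible ones a day is enough to erase much of the prefusion signal. Palivizumab binds either conformation and therefore gives no warning that serum readings may be too low.

The short coat itself needs verification, since the supporting evidence is limited and concerns virus in suspension.

1. Set up wells at both temperatures for reading at baseline and at 2, 12, 16 and 24 hours. A satisfactory result at 12 hours does not establish safety at 16.
2. Probe triplicates with prefusion-specific AM22 and parallel triplicates with palivizumab. Subtract background to obtain P and T respectively.
3. Compute retention as [P/(P + T)] ÷ [P₀/(P₀ + T₀)], where zero denotes baseline.
4. Select the best-preserved condition that gives a usable T, allowing overnight coating only if retention remains close to one.

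Both antibodies belong on all subsequent plates, and blocked plates should stay out of the refrigerator.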